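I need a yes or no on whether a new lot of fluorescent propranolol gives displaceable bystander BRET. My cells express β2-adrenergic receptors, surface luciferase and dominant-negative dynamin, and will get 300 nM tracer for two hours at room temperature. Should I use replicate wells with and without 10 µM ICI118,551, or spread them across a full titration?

Your competitor could influence the cells' capacity to report, and that can skew a reading. In yeast, DTT stimulates membrane recycling yet probably inhibits the tag cleavage used to measure it. In your system, low ICI118,551 doses inflate BRET despite the dynamin block, possibly by adding surface receptors, which is why affinity curves are incubated on ice.

To mislead you, though, any added receptors must be free to bind tracer. At 10 µM, the competitor saturates newcomers too, and you aren't fitting a curve. Use the replicate wells at room temperature, subtract the tracer-free ratio, and take a clear, reproducible drop as your yes, even if some nonspecific signal remains.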